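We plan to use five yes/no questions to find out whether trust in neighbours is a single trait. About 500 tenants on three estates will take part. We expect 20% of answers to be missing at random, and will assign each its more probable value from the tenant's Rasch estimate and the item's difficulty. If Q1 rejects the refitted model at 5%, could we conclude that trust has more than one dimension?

Your argument rests on a rejection being rare when the model is true, so ask whether anything between collection and testing changes that. One step does: some values are wholly determined by the others. Tests are calibrated on outcomes that each carry their own randomness, and lose that calibration when it is removed.

The Rasch model assumes that, at a given level of trust, answers vary independently. Your assigned answers would simply follow from the tenant's remaining ones, skewing the counts that Q1 compares within score groups. You could mistake that artificial dependence for a second kind of trust.

That rejection would thus tell you very little. With a fifth of cells given their likeliest answer, a true Rasch model fails Q1 in over half of samples, refitting notwithstanding.

Leave the cells empty and fit by marginal maximum likelihood. If you need them filled, draw each yes with its Rasch probability, only for tenants who answered three or more questions, and keep the others' observed answers. Either route brings false rejection down to roughly 5–10%. If misfit survives and also appears in complete cases, examine dimensionality directly, since unequal item discrimination can trigger Q1 too.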